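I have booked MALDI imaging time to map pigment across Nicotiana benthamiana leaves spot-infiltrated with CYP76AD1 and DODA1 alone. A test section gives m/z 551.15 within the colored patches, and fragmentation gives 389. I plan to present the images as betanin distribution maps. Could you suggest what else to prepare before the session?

Reserve matching tissue for LC-MS, because you are probably mapping gomphrenin I. With no glucosyltransferase supplied, this plant seems to glucosylate betanidin at position 6, while betanin requires position 5. Both give 551 and 389 and absorb around 538 nm, so neither imaging nor absorbance decides between them. Resolve authentic gomphrenin I and betanin on C18, compare your extract's retention time, and spike with each individually, looking for one enlarged, unsplit peak. Evidence for this host preference is thin, so label the images "betanidin glucoside" until you have checked.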